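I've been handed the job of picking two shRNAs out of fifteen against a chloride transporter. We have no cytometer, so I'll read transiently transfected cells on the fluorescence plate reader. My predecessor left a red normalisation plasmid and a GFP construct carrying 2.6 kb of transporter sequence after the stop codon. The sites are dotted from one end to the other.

Using that construct is tempting, but such a long insert can make good hairpins look ordinary, particularly those binding far from GFP. That happens inside the cells, so changing detectors won't spare me. I'll subclone stretches of roughly 400–650 bp individually, right after the stop codon, and pair every hairpin with the stretch it targets. After subtracting background, I'll compare green/red with each new reporter's own empty-vector wells. Support for those lengths is thin, so I'll check my picks by RT-qPCR on the endogenous transporter. Nothing gets rejected on the old construct alone.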